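Throwing away a fraction biases a measurement whenever the thing sought collects there. Today's reading concerned cells fed a fluorescent form of sulfatide, a lipid, to follow its breakdown. The products mostly pass into the culture medium, so extracting only the cells understates turnover. The very process under study moves its evidence into the waste.

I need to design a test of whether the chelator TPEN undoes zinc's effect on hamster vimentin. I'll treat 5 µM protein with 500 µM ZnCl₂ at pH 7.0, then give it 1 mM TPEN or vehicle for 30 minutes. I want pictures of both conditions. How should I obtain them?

Any method with a rinse divides my sample into kept and discarded parts. With negative-stain electron microscopy, the grid would stand for the cells and the blotted liquid for the medium. Zinc bundles vimentin, but fixed grids show just sparse, mixed material, probably because the bundles fail to stay on. My vehicle control would look unassembled, leaving TPEN nothing apparent to reverse.

The lipid workers can extract their medium, but I need shapes intact, so I'll discard nothing. I'll mix 5 µL each of 10 µM vimentin and 1 mM ZnCl₂ on slides, keep them moist for 15 minutes, and add TPEN or vehicle. After 30 minutes I'll image under coverslips, unwashed, by differential interference contrast, with FITC-labelled replicates for fluorescence. TPEN should disorganise the fibres. Grids will serve for a NaCl control showing that the stock makes ordinary filaments.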